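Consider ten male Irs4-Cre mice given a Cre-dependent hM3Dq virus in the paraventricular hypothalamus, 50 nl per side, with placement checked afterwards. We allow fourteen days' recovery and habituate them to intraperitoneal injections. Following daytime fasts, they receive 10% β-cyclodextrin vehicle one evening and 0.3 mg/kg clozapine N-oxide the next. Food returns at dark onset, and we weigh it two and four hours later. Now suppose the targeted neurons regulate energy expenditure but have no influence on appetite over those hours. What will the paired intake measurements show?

Clozapine N-oxide activates hM3Dq, exciting the transduced neurons within about half an hour and for several hours afterwards, which covers both weighings. If those neurons do not influence appetite, the drug would need another route to change feeding. Some converts to clozapine, which can act on native receptors, but 0.3 mg/kg should yield far too little to sedate mice or appreciably alter a meal. We therefore expect each mouse to eat about as much after the drug as after vehicle, at both two and four hours, with paired differences scattered around zero. Energy expenditure may change meanwhile, but we would need calorimetry to see it.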